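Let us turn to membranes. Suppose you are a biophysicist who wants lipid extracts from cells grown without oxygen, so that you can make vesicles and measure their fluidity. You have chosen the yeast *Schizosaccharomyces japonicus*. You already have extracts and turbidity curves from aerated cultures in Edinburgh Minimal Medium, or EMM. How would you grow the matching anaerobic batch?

You might put a flask in the chamber and harvest once it looks cloudier. But cells can divide a few times on lipids they made in air, and those lipids would end up in your vesicles.

Your organism is a good choice. Its hopanoids stand in for sterols, so you add none, and at 37 °C it can grow about as fast in anaerobic EMM as in air. Now, here is the part to write down. EMM has not worked for every laboratory, and we do not know why. The evidence for failure is thin, so find out for yourselves, in your chamber, at the temperature you will use.

First, grow an anaerobic preculture in purged EMM through exponential phase. Next, dilute it into more of the same and follow that second curve. Do likewise with yeast extract with supplements, called YES, and keep aerobic flasks of both. Put *S. pombe* in the chamber too, since its continued growth warns you of oxygen.

What if anaerobic YES and aerobic EMM thrive while anaerobic EMM stalls? Then grow both batches in a tested alternative: YES, or buffered, supplemented yeast nitrogen base.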